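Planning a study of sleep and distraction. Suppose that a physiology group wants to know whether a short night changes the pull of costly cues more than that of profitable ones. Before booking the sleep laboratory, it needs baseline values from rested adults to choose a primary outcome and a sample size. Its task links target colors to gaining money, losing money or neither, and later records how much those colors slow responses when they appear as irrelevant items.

Every later decision depends on whether attending to the costly cue is actually costly. For each color, subtract the expected payoff of a miss from that of a correct response. The natural design, with a small fine for success and a larger one for failure, makes this difference positive. An apparent effect of sleep on punishment could then be an effect on reward.

The most important step is therefore to assign zero to all errors and timeouts and let correct responses carry the loss. The loss color yields −10¢ on 80% of correct trials and +10¢ on 20%. The gain color has the reverse odds, and the neutral color yields nothing. Provide a $10 opening balance, 600 trials and an 800 ms deadline, counterbalance the colors, and disclose only that money may be won or lost. Although ignoring loss targets would pay best, people mostly continue to respond, with accuracy lower by several percentage points.

Next, remove that remaining imbalance, since fewer selections could themselves weaken capture. Track correct responses by color and always present the trailing one, choosing randomly among ties. Net winnings will be close to zero. Pilot the deadline, examining accuracy and timeouts for each color and block, and repeat this with tired participants.

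Then run an unrewarded shape search with gain, loss, neutral and no trained color as the distractor conditions. Trained neutral is the baseline because target history alone can attract attention. Establish gain capture, contrast gain directly with loss, and evaluate loss against neutral with a Bayes factor. Expect gain effects of only 10 to 20 ms, which several dozen participants may barely reveal.

Last, ask participants why their balance changed. Classify any reference to color as awareness and test its interaction with distractor condition. Purposeful withholding predicts loss capture, particularly in aware people, so finding neither counts against it without being decisive.

The group may find no loss capture to build on, though the evidence is limited. Such a null would not settle whether the color is suppressed, or extend to stronger outcomes such as shock.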